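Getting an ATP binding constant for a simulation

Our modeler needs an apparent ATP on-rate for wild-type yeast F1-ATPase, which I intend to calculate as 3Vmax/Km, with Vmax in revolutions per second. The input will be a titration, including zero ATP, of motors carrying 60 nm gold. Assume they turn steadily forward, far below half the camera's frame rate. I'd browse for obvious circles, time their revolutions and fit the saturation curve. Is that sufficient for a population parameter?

**Best answer:** Change how you get the speeds before passing anything on. In this exact assay, browsing for circles and timing their angles lowers Vmax by about a fifth relative to choosing and measuring beads spectrally. Km stays similar, so the difference passes into your on-rate. Both routes fit Michaelis-Menten kinetics well.

Use all single beads with unbroken tracks, however shapeless. Angle counting drops turns on those, so calculate the two-sided power spectrum of x + iy instead.

Let D be forward minus reverse power, and T their total. Sum each from a low cutoff to half the frame rate, taking the lesser of 10 Hz and 5% of typical speed as the cutoff. Keep beads with sum(D)/sum(T) of at least 0.15 overall and 0.2 while moving. If one stalls, use its longest interval above one-third of peak speed.

A Gaussian fitted to D should contain at least 80% of its area, and its center is the rotation rate. Check false acceptances using zero ATP and reverse detections. Fit your saturation curve to these rates, and send the modeler 3Vmax/Km from that fit.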